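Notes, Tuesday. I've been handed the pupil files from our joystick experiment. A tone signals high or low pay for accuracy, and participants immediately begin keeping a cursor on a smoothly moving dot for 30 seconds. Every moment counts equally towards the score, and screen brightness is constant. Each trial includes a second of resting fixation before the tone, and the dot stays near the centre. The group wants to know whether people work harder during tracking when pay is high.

Pupil size trails changes in effort, so I need to ask whether it has had time to catch up. It may not have when people wait a couple of seconds for a predictable target and prepare at the last instant. There I would fit the dilation slope from roughly −700 to +300 ms around the target, since mean size could miss the effect.

Here, though, the work starts at once and lasts half a minute. Any sustained difference has ample time to show in diameter, and a slope across a plateau would discard it. The ordinary average suits this question.

I'll clean the blinks, subtract each trial's resting mean, and average from 3 to 30 seconds, fixing that interval now to skip most of the initial response. Then I'll compute each person's mean at each pay level and run a paired comparison. I'll also check whether tracking error falls with high pay, which would support reading larger pupils as effort, although reward-related arousal could contribute too.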